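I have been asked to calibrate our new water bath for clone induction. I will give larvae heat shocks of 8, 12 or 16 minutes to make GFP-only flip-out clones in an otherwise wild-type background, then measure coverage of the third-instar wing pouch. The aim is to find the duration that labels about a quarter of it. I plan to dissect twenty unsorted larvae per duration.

Do I need to sort these by sex? I would for Minute clones, which cover less of the pouch in males and make pooled means depend on the sex ratio. But my clones carry only GFP in wild-type tissue. They are neutral, and neutral wing clones show no detectable difference in coverage between the sexes.

I will run the three durations side by side, divide GFP area by pouch area, and average each set of twenty with the sexes together. Then I will choose the duration closest to 25%.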